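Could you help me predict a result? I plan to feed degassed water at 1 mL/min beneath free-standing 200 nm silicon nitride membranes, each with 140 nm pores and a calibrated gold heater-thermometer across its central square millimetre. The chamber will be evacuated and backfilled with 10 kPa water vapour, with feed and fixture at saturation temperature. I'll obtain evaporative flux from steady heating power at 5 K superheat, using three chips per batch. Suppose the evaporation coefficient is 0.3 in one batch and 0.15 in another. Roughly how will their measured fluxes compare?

Heating power measures evaporation well when the heater sits right at the menisci and other heat paths are weak. A 200 nm membrane conducts almost nothing sideways, and I would roughly estimate tens of milliwatts lost to the water, since only a thin layer of the flow warms. By comparison, 5 K of superheat provides about 2.8 kPa of driving pressure, so evaporation should draw several hundred milliwatts, assuming 20–40% porosity. The leak is too small to hide the difference.

Kinetic flux scales approximately as 2σ/(2−σ), giving a ratio of 2.2, which pore resistance and heat loss will trim slightly. Expect the 0.3 batch to show roughly twice the flux.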